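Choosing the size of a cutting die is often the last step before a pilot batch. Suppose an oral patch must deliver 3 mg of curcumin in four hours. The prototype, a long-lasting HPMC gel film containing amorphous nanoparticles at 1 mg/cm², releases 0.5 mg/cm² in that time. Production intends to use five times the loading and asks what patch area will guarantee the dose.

No area can be guaranteed yet. Even 6 cm², which assumes no gain from the extra drug, could deliver under half the dose. Higher loading can lower the mass released, probably because drug precipitates inside the persistent gel. This is not established for every formulation, so measure both loadings side by side. If delivery falls, move to a faster-disintegrating matrix such as hydroxypropyl starch, since plasticizer swaps and minor additives are unlikely to recover it. Then calculate area as required dose divided by four-hour mass released per area, measured on the final film.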